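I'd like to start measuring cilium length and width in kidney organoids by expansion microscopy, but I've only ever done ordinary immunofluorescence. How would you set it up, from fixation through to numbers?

I'd use U-ExM, which gives about fourfold expansion with ordinary antibodies. Fix in 4% PFA for 30 to 60 minutes and start with 50 to 100 µm vibratome sections, which keep many cilia intact. Small organoids can go in whole with longer incubations.

Anchor overnight at 37°C in 1.4% formaldehyde and 2% acrylamide. Soak for several hours at 4°C in monomer (19% sodium acrylate, 10% acrylamide and 0.1% bisacrylamide in PBS), then replace with cold monomer containing 0.5% each of TEMED and APS. Work quickly, and set for an hour at 37°C.

Denature for 90 minutes at 95°C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 9, extending this if tissue cracks. Wash thoroughly, then stain overnight in PBS for acetylated tubulin and ARL13B, starting at twice your usual concentrations. After secondaries, expand in three water changes.

Mount on poly-lysine to stop drift, and take confocal stacks with a water objective, 70 to 100 nm pixels and 0.3 µm steps. Trace lengths in 3D with Fiji's SNT, and measure widths wall to wall on cilia lying flat. Divide by each gel's expansion factor, checked against nuclei before and after. Cilia may not expand exactly as the gel or nuclei do, so before quoting absolute sizes, check lengths against unexpanded sections and widths against electron microscopy values.

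Aim for 30 cilia per organoid, with several organoids from each of three differentiations as your replicates. Practise on cultured cells first, where mistakes are cheap.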